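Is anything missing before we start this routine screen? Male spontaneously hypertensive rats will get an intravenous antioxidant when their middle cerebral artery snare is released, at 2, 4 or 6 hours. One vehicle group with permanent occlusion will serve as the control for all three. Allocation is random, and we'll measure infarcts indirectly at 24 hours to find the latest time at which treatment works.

Your treated animals have their supply restored and your controls don't. Whatever restoration does will therefore be charged to the treatment, and it can change from helpful to neutral to harmful as the delay grows. At your last time point, this could bias the result against the antioxidant. An inert compound might look toxic, and one that removed a third of the infarct might look useless.

An untreated, reopened artery can leave a bigger infarct than one left shut. In this preparation, expect about the permanent volume after release at 2 or 4 hours, but allow for roughly 50 percent more at 6 hours. The early agreement gives no warning, and indirect measurement doesn't remove the excess. Leakage through the blood-brain barrier is a possible explanation. Other labs get mixed results, so see whether it happens in yours.

Add a vehicle group at each release time and judge the drug against that. Confirm reflow visually, and match anesthesia and feeding. Keep the permanent group, because comparing it with the 6-hour vehicle group is your check for an overshoot.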